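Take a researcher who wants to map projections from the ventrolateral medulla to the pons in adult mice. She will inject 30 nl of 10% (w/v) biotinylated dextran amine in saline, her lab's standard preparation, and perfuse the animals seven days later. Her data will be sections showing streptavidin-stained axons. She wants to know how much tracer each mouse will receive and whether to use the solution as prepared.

An axon appears in a section when enough label has reached it from the injection site. The material delivered to that site equals concentration multiplied by volume, and the survival period is set by how long the label takes to arrive.

For an AAV tracer, this gives vg = titer (vg/ml) × volume (nl) × 10⁻⁶, followed by three to four weeks for expression and axon filling. AAV in the ventrolateral medulla can cause sudden toxicity at two to three weeks, which falls after surgical recovery but before collection. That ordering is the reason for starting viral work with a precautionary tenfold dilution and observing the mice daily throughout.

Here the injected dextran is itself the label, and no AAV enters the animal, so that reasoning does not apply. Only the ordinary calculation remains. A 10% solution contains 100 mg/ml, or 0.1 µg/nl, and therefore:

Tracer mass = 0.1 µg/nl × 30 nl = 3 µg.

She should inject the solution as prepared, record 3 µg per mouse, provide routine postoperative care and perfuse on day seven.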